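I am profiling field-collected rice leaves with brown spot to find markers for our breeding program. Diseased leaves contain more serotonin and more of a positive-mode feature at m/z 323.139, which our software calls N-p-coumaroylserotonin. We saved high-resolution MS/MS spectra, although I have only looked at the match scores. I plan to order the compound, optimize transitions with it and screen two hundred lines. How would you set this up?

First find the acyl ion in your leaf spectrum and subtract it from 323.139. Coumaroyl at 147.044 leaves serotonin (176.095), cinnamoyl at 131.049 leaves an amine with one more oxygen (192.090), and caffeoyl at 163.039 leaves tryptamine (160.100). Match scores and rising serotonin cannot decide among these, so tuning on the purchased compound could miss your marker. The cinnamoyl form can occur in beer from Fusarium-infected malt, but rice may contain true coumaroylserotonin. Build your transition on the ion you find, then spike in the standard. A separate peak with a different acyl ion rules out the software's name.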